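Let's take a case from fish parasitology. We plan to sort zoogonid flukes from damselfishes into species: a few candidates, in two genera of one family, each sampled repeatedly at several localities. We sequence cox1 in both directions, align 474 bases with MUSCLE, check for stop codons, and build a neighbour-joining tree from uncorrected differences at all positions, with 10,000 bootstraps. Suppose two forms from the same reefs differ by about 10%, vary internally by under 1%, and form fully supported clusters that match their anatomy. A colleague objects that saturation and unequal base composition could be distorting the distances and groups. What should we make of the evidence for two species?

If two species proved to be the wrong answer despite clean reads and full support, the fault would have to be systematic, since bootstraps only resample the same alignment. Saturation is a poor candidate. Repeated substitutions hide differences, so your 10%, about 47 sites, would be a modest underestimate. They cannot create that gap between forms that each vary at fewer than five sites.

Unequal base composition can draw unrelated lineages together on deep branches. Here it would have to manufacture nearly the whole tenfold gap, which is implausible between close relatives. Any compositional difference between the forms would itself reflect real sequence divergence.

The step your checks see least well is treating one mitochondrial marker as the history of the organisms. An old mitochondrial polymorphism, or a nuclear copy without stop codons, could split one species. However, either would also have to track anatomy consistently across repeated samples, which is very unlikely.

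The evidence for two species is therefore strong: they share reefs yet remain distinct in both sequence and anatomy. Your colleague's objection applies to deeper relationships, such as those between the genera, which I would not infer from this tree. ITS2 or 28S would add corroboration, but the delimitation stands.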